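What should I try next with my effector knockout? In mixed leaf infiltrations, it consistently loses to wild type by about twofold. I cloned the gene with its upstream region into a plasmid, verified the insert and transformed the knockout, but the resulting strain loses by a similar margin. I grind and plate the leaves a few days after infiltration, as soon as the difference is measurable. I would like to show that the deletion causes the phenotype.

Add a harvest well into the population plateau, and make it your primary endpoint in advance. Even with a native promoter, a plasmid may give no rescue during rapid growth, little as growth stops, and apparently complete rescue later.

Use a wild-type growth curve to place a sample in each phase. For Pseudomonas syringae in bean at 5 × 10⁴ CFU/ml, start with days 4, 7 and 14. Support for that schedule covers very few genes, so verify it in your system.

Run the knockout and complemented strain separately against wild type at 1:1, with at least three replicates per date in each of three experiments. Calculate CI = recovered test/wild-type ratio ÷ inoculum ratio, and analyze log CI with confidence intervals.

Rescue requires a CI significantly above that of the knockout, which must still be attenuated that day. It is partial if CI remains below 1, and plausibly complete if indistinguishable from 1. Check plasmid retention and an empty-vector control before distrusting older samples. If the defect fades, test while it persists.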